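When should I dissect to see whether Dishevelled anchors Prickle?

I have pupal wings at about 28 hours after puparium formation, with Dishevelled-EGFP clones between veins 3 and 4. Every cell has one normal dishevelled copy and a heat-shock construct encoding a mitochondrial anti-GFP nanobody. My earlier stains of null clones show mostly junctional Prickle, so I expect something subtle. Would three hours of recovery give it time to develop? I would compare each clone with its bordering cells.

The Prickle pattern in such wings comes from a quick release followed by a quick return. Pulling away tagged Dishevelled can send Prickle into the cytoplasm even with a normal copy present, perhaps by destabilizing multivalent complexes or dragging untagged molecules along. Null clones may have adapted. Those explanations are unproven, but the null does not set an upper limit on the acute effect, and waiting three hours could hide it.

1. Raise the flies at 18°C if the construct leaks. Induce at 38°C for 90 to 120 minutes, as longer shocks kill pupae. Prepare controls with heat alone, nanobody without target, and no induction.

2. Above all, fix the first group the moment the shock ends. Collect more each hour. Prickle can be back on membranes after just an hour at 18°C, although timing must be established for each tool. It may return spotty and unpolarized, so give asymmetry its own score.

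3. Treat bordering cells as experimental cells. Release can spread distally beyond the clone while sparing the proximal side. Move a fixed-size circle outward one cell at a time on each side, keeping it off membranes. Average the cytoplasmic readings per wing, and pick references where they settle to baseline. One-sided spread fits a relay in which Dishevelled retains Prickle across the junction, and freed Prickle unsettles Dishevelled in its own cell.

4. Repeat with the tagged protein in a null background, and with two normal copies, which might buffer better. Stain for Dishevelled, since unchanged abundance says nothing about position.

5. Assess stability by photobleaching, using stable amount = prebleach intensity × (1 − normalized recovery plateau). Follow several partners, as Frizzled can loosen while Flamingo still appears normal.

6. Confirm with protease-cleavable Dishevelled. Check total Prickle, E-cadherin and the cytoskeleton to rule out degradation or general junction failure.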